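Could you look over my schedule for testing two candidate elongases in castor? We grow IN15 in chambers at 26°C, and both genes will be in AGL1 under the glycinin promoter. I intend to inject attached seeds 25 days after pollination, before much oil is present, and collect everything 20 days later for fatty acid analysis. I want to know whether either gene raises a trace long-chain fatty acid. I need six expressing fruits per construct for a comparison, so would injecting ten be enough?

Move the injection to about 40 days after pollination. At 25 days, nearly all your seeds would abort before collection, even though plenty might look fine during the first few days. At 40 days, expect to lose half the fruits or slightly more within 20 days. Waiting until 50 cuts losses to between a third and a half, but oil synthesis is slowing by then, which works against your purpose.

1. Tag flowers at pollination, allowing for three groups: each elongase and an empty vector.
2. Divide the fruits you need by the product of the survival and expression fractions. Assuming 40% survive and 60% of those express, 6 ÷ (0.4 × 0.6) gives 25 per construct for the last harvest. You will also want two earlier harvests. Allowing 25 for each makes 75 per construct, which leaves some margin because five-day losses are smaller.
3. Grow each culture to an optical density of 0.2. Pellet it and resuspend it in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone.
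4. Push a 0.33 mm needle through the fruit wall into the endosperm, make a second hole in the seed to relieve pressure, and infiltrate 300 µL. These settings work, although they have not been shown to beat others.
5. Collect fruits 5, 10 and 20 days after injection, recording abortions each time.
6. Confirm expression, then compare fatty acids and abortion rates with empty-vector fruits of the same injection and harvest ages.

Keep the early collections even if chamber space is tight. With LfKCS under your promoter, a trace fatty acid can rise severalfold by day five and show no increase by day 20. Your elongases may not follow that pattern, but if they do, your original schedule would make them look inactive. Equally, an early rise would not show that the change lasts.

Tag enough flowers for 75 fruits per group, inject at 40 days, and judge each gene on all three harvests.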